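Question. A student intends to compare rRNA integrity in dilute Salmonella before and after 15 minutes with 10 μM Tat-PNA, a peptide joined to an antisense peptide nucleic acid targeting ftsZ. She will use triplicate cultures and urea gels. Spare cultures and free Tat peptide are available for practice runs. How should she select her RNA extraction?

Model answer. Her practice material contains only a component of the real treatment. A whole molecule can affect sample preparation in ways that its parts do not, so a successful rehearsal may conceal a fault that emerges only in the experiment itself.

With free Tat, hot formamide lysis would appear satisfactory. With Tat-PNA, it gives strongly shifted 23S and 16S bands despite column purification, which she might record as lost integrity. Lysozyme lysis followed by the same columns gives no such shift. This is an empirical fact with no established mechanism, and conjugates of other carriers can miss it too.

She should choose lysozyme, incubating RNAprotect-stabilised pellets with 0.5 mg/mL in TE for 5 minutes at room temperature. She should then add 3.5 volumes of RLT buffer, adjust to 60% ethanol and use miRNeasy columns. Her practice run must include intact Tat-PNA, both targeting and scrambled, and she should accept the method once equal loads give rRNA bands level with those of untreated cells.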